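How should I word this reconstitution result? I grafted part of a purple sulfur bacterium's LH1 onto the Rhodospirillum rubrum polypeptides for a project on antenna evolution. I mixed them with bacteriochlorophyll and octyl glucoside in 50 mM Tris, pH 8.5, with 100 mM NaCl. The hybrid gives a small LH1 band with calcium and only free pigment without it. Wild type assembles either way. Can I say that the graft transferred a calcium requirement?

Best answer: Spectra like these can arise when a hybrid assembles weakly and salt pushes it below detection. Calcium lifts the yield back into view, so a helper looks essential. Wild type can tolerate the same salt, which means its success does not vouch for your buffer.

Ionic strength is I = ½Σcz², where c is each ion's molarity and z its charge. Yours is about 0.115 M, and marginal constructs can lose all calcium-free assembly at just 0.06 M. Standard phosphate buffer is no escape, being about 0.12 M and precipitating calcium.

Repeat near 0.02 M. Dissolve 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, with no NaCl or pH adjustment. Form B820 subunits, then give separate portions nothing, 5 mM CaCl₂, or 15 mM NaCl to match the calcium salt's ionic strength. Chill to 4 °C and compare LH1 relative to free pigment.

If LH1 forms without calcium, report any gain as enhancement. Otherwise write "not detected under these conditions." Evidence for this salt effect is narrow, so add NaCl back stepwise to check your hybrid.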